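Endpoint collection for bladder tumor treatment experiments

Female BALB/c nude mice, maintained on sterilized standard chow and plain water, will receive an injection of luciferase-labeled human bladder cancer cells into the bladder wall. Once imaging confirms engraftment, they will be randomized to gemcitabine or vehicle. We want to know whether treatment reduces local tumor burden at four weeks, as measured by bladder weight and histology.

1. Confirm how the tumors are induced, because that determines where to look. Months of drinking the carcinogen BBN can give chow-fed BALB/c females mainly renal pelvis or ureter cancer, making sections of both upper tracts essential. These animals drink plain water and have tumors placed in the bladder wall, so the bladder is the right specimen.

2. Monitor weight, condition and urination, and apply the approved humane endpoints. A growing implant can obstruct urine flow. Record early removals by group so that they are not lost from the analysis.

3. Perform the usual gross necropsy and keep anything abnormal, since implanted tumors can spread. There is no need to section whole ureters in search of new primary cancers.

4. Empty, blot and weigh each bladder in the same way, because retained urine inflates the weight. Fix it and cut through the injection site to capture the tumor.

5. Have coded slides scored for tumor size and invasion to limit observer bias. Keep the planned mice and chow, and compare bladder tumor burden between the groups as usual.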